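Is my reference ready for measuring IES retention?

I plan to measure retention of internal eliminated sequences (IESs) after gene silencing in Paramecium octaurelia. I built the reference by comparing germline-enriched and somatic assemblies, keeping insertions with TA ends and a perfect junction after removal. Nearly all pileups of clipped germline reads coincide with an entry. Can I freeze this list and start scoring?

Freezing it now could leave real IESs unscored in every sample. Two elements with a tiny retained spacer look like one insertion, and your perfect-junction requirement throws that insertion out.

Revisit the rejects and unmatched pileups, rebuilding their germline sequence if needed. Where the soma has two TAs one or several bases apart, find the identical stretch inside the insertion and try deleting on both sides. Add both pieces if each is TA-bounded, each reaches roughly 26 bp, and the product matches perfectly. The error rate is unknown, so insist on reads covering the spacer and outer ends.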